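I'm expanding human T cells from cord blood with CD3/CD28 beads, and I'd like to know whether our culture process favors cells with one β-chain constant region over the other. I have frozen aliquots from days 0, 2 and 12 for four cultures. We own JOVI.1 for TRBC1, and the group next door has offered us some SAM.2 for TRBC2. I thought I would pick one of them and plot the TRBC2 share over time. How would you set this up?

Put both antibodies in one tube, because either alone could invent a trend. Activation lowers surface receptor, so TRBC1-negative cells on day 2 need not express TRBC2. Subtraction is a fallback only for healthy, unstimulated cells showing two clean peaks. Meanwhile, SAM.2 can miss a sizable share of positives even at rest.

Begin with resting cells from several healthy donors, since reports on this clone are inconsistent. Use conjugated JOVI.1, anti-TRBC2, CD3, TCRγδ and a dead-cell stain. Verify that the full cocktail preserves the JOVI.1 signal and that any secondary detects only its intended antibody.

Among live CD3+TCRγδ− singlets, look for two well-resolved populations, with only a couple of percent each of double positives and double negatives. If many cells lack both signals despite sharp TRBC1 staining, evaluate JX1.1 or KFNM instead.

Once the panel passes, plot TRBC2+ cells as a percentage of all αβ T cells, with double negatives alongside. Dropping them would not cure the bias. If CD3 dims and the populations merge on day 2, mark that point as unresolved.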